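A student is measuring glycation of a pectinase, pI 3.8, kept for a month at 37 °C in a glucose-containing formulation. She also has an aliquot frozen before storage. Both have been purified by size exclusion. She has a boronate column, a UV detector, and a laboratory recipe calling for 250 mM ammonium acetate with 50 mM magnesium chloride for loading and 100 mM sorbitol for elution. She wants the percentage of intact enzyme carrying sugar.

**Why might the loading recipe mislead her?**

So much salt can make an acidic protein bind even without attached sugar, which exaggerates glycation. Salt may screen the repulsion between the negatively charged protein and ligand, although that explanation is untested.

**What should she run instead?**

She should omit magnesium and begin with 100 mM ammonium acetate at pH 8.6, which can still capture most glycated molecules. Running both aliquots at several concentrations lets her choose the one with the least frozen-control binding that still gives repeatable areas. She should elute with 400 mM sorbitol in that buffer and confirm that more releases nothing extra, since weak elution understates glycation.

**How does she obtain a percentage she can trust?**

Using blank-corrected areas at 280 nm, she calculates 100 × bound / (bound + flow-through) and reports this apparent percentage for both aliquots. Because the settings derive from one enzyme on one column type, she checks the fractions by intact mass spectrometry. Little protein with +162 Da additions should escape, and any unglycated protein in the bound fraction inflates her answer.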